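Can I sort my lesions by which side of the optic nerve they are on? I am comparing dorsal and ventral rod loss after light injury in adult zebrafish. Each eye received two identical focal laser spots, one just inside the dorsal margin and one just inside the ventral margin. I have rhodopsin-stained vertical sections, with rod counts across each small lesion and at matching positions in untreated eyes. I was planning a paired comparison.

Yes, go ahead. The nerve becomes a misleading divider when damage lies between its ventral position and the midpoint of the retinal arc. That happens with the central band produced by diffuse light, where ventral damage gets called dorsal. Your spots are beside the margins, well outside that stretch, so either landmark gives each spot the same label. Sort them by their side of the nerve, calculate rod loss against the matching control positions, and run your paired comparison with the fish as the unit.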